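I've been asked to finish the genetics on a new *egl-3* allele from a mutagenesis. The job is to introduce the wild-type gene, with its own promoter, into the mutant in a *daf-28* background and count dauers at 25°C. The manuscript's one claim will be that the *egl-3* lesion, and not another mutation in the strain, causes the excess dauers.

Do I need a panel of tissues? That would matter if I were saying where EGL-3 works. In this dauer assay, transgenes aimed at several tissues rescue, though the picture differs among labs and I'd have to check my own phenotype. But our claim only identifies the gene. Rescue from its own promoter answers that wherever the precursors get cleaved. I'll make two or three lines with the genomic construct, score them against non-transgenic siblings, and attribute the defect to *egl-3* if they rescue.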